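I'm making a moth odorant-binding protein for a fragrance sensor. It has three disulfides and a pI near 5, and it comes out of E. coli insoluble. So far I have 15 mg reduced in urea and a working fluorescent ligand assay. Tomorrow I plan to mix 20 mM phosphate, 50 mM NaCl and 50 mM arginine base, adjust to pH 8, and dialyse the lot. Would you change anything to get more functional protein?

Yes, change the mixing order and hold back most of your protein. Adjust only the phosphate and salt to 8, then add arginine and accept the resulting pH of around 10–10.5. That rise can itself discourage aggregation, so neutralising it may cost you yield.

Dialyse one small sample against this buffer and another against some returned to 8 with HCl. Commit the remainder to whichever recovers more total ligand binding under identical assay conditions. The benefit is unproven for your protein, and alkali can harm it, so work cold and promptly with fresh urea.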